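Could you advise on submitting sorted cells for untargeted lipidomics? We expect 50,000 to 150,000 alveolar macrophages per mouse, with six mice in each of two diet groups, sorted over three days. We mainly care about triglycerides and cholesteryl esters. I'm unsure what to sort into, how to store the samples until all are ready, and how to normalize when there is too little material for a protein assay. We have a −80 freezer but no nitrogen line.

I'd sort a fixed 50,000 cells per mouse into cold PBS, pellet them, freeze them on dry ice and store them at −80 °C for extraction as one batch. That is often enough for the abundant triglycerides and cholesteryl esters, but send a pilot sample first, since minor species may be missed. You don't need nitrogen for a few weeks of storage, and the facility can do the extraction and drying.

Collect into about 300 µL of PBS in low-binding tubes approved by the facility, using a 100 µm nozzle. Leave out serum, which is rich in both lipid classes, and use fatty-acid-free BSA in the staining buffer. Spin at about 500 g for 5 to 10 minutes at 4 °C. The pellet may be invisible, so mark its expected position and leave the same 20 µL or so in every tube. If the pilot shows poor recovery, sort directly into cold methanol or isopropanol instead, agreeing on volumes beforehand because sheath fluid adds water and salt.

Normalize to sorted cell number, with labeled internal standards for both classes added before extraction. As a check on cell loss, also express results relative to total phosphatidylcholine, bearing in mind that diet and ingested surfactant can shift it. Ask for positive ion mode with ammonium in the mobile phase, and confirm that the method covers cholesteryl esters, which ionize poorly and fragment easily.

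Sort two mice from each diet per day, alternating the order and keeping fasting status and time of day consistent. Include a daily sheath fluid blank handled like the samples, because background triglycerides matter at this scale. Lipid-laden macrophages can have higher scatter and autofluorescence, so make sure your gates retain them. Freeze surplus cells separately for backup and pooled quality controls, and ship everything on dry ice.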